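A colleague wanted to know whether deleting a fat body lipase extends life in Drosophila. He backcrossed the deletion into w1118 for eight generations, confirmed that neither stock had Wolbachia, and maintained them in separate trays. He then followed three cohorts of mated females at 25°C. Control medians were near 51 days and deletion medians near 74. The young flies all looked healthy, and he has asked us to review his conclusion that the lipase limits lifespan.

Most people would run a log-rank test and perhaps add a fourth cohort. Neither can reveal a virus that persists in one stock, and neither can backcrossing or Wolbachia testing. Nora virus is common, spreads through feces, and often causes no visible illness. A control that loses a fraction f of its life gives an unaffected mutant an apparent gain of f/(1−f), which can be roughly 30–60%.

A control median of 45–60 days should not reassure him. Healthy wild types can reach 70–90 days at 25°C, depending on diet, sex, and background, so his mutant may simply be normal. He should allow at least two generations for cleaning and proceed as follows.

1. Screen every stock by RT-qPCR for Nora, and ideally for Drosophila A, C, and sigma viruses. Use flies at least three weeks old, when Nora is easier to detect, with a positive control and a host reference gene.
2. If any stock is positive, treat them all. Even shared infection may cost genotypes differently. Soak embryos in 3% bleach for three minutes, then rinse twice in distilled water for one minute each. Agents inside the egg, such as sigma, will remain.
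3. Restore bacteria from fresh food or cultured commensals. Never use feces or spent food from untested flies, including w1118, as this could reinfect everything.
4. Retest descendants before collecting flies. Handle clean stocks separately and test aged flies from every cohort, because routine flipping appears to spread the virus.
5. Repeat with a second wild-type strain alongside, noting any bloating before death as a nonspecific warning.
6. Compare medians from at least three independent cohorts by ANOVA with multiple-comparison correction. Counting flies as independent can confuse vial and genotype effects.

If the control catches up, his original claim is unsupported. If the gap holds, he should try rescue or an independent allele. The evidence for large Nora effects is thin and correlational, and bleach removes other microbes too, so recovery would not identify the agent.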